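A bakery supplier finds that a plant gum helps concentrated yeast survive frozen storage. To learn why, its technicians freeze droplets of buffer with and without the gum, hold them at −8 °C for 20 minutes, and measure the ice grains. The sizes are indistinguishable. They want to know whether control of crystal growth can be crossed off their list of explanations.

Most people would divide the grain size with gum by that without it and stop on getting one. Consider, however, what determines those sizes.

Let G be the mean size of the ten largest grains per field, and let B be its value in buffer. Suppose gum multiplies it by a, yeast by c, and their joint presence by a further factor j. Then:

G(buffer) = B

G(gum) = Ba

G(yeast) = Bc

G(gum + yeast) = Bacj

The technicians measured a. In the stored product, the gum's effect is G(gum + yeast)/G(yeast) = aj, which can be small even when a equals one.

Finding j therefore requires all four mixtures. Prepare each independently at least three times, using the protective gum dose and washed yeast matched at storage density. Divide the ratio with yeast by the ratio without it, and test log j as the interaction in a two-way analysis of variance on log G.

If both aj and j are clearly below one, inhibition depends on cells and may contribute to survival. Evidence for this behavior comes only from red cells, so yeast needs its own test.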